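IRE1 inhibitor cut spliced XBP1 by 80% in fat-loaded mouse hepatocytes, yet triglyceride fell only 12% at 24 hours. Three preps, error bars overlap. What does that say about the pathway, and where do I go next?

Your result suggests that IRE1's RNase activity isn't a major driver of triglyceride accumulation under these conditions. That is plausible, because loaded cells mostly esterify supplied fatty acid. The 12% fall is inconclusive, though, and IRE1 also supports VLDL secretion, so reduced synthesis and reduced export could partly cancel.

I would proceed in this order:

1. Reanalyze the data as inhibitor versus vehicle within each prep, with a confidence interval. Overlapping error bars can hide a consistent paired effect.
2. Confirm that splicing is induced by loading and stays suppressed at 6 and 24 hours. Replenish the inhibitor if it rebounds. Bloc1s1 mRNA will help show whether IRE1-dependent RNA decay is also affected.
3. Repeat with your usual load and half of it, measuring cellular and secreted triglyceride plus viability. An effect only at the lower load suggests that substrate was swamping it, while reduced secretion supports opposing effects.
4. If either appears, measure lipogenesis with labeled acetate and confirm using Xbp1 knockdown or an unrelated inhibitor. Bear in mind that XBP1 loss can hyperactivate IRE1.

If storage and secretion barely move despite sustained inhibition, report a limited contribution in this model and turn to esterification and oxidation, with combined DGAT1 and DGAT2 inhibition as a positive control.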